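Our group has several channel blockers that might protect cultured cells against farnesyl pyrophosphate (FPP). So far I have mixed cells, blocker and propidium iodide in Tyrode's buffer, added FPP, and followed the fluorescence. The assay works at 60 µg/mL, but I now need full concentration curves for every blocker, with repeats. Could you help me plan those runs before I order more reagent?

Let the cells sit with FPP in calcium-free saline for 10 minutes, and only then add CaCl₂ to 2 mM. Although death depends on calcium, the calcium already in Tyrode's can precipitate FPP, which probably explains your high dose.

To prepare, rinse the cells twice with calcium-free PBS and move them into 0.9% NaCl containing the dye. Give the blockers 20–30 minutes, take a baseline, and add one volume of 5× FPP in saline to four volumes of cells. Time the wait identically in every well. Once calcium is mixed in, record for 60 minutes and normalize each well to its starting value.

Retitrate before ordering. A working dose of 12–30 µg/mL is likely for P815 cells, while other lines may differ. Use that pilot to run both addition orders in saline, because leaving Tyrode's also changes magnesium, potassium, glucose and buffering, any of which could contribute.

Include FPP-only and calcium-only wells, with 100 µM triphenylphosphine oxide as a protective control. Finally, make sure that any effective blocker is not simply chelating calcium.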